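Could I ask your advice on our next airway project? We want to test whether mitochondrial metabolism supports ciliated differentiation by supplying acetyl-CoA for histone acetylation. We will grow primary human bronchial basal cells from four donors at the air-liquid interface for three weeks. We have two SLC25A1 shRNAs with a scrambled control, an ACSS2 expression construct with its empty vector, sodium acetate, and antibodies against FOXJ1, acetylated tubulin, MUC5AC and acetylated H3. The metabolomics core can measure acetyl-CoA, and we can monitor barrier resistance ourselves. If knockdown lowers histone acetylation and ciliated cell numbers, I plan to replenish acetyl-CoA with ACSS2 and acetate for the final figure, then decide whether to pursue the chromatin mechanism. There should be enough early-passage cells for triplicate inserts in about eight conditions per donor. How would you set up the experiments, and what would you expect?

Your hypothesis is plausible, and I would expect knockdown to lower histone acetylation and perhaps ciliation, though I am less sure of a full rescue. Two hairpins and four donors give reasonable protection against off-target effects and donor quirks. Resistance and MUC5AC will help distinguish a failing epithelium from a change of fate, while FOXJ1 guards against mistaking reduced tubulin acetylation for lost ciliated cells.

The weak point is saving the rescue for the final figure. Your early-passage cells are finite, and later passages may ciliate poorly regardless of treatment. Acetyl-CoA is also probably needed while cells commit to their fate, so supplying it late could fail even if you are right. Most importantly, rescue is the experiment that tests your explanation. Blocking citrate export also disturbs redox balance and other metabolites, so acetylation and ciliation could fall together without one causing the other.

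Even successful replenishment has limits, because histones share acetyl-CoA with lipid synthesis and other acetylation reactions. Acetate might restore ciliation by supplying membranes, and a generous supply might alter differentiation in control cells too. Conversely, could this rescue fail even if you are right? It could if the source of acetyl-CoA matters, which whole-cell measurements would not show. Principle takes me no further, but limited experimental evidence in airway cultures suggests that ACSS2 plus acetate can raise acetyl-CoA while worsening the ciliation defect. Distinct pools may be responsible, though that is unproven. Restoring citrate tends to rescue partly, provided the cells are given a plasma membrane transporter, which they otherwise barely express.

I would therefore obtain SLC13A5 and run a citrate rescue from the outset. Use scrambled, both hairpins, one hairpin plus SLC13A5 with and without citrate, and an ACLY knockdown. Give the last two conditions to ACSS2 plus acetate in scrambled and knockdown cells, to check its effect in your donors. Confirm that intracellular citrate rises, and reserve inserts for early H3 acetylation before scoring ciliation at three weeks. Pursue chromatin if citrate improves both and ACLY knockdown mimics the defect. Acetate failing should not stop you.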